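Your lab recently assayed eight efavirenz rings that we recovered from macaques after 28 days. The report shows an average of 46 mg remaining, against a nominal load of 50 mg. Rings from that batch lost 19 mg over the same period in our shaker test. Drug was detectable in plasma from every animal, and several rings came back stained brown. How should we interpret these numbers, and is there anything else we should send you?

The rings appear to have released about 4 mg in the animals, or 0.14 mg a day, roughly a fifth of your shaker result. Release was very likely lower in vivo, but the 4 mg is uncertain because it relies on the nominal load. If the batch really started 5% either side of 50 mg, release could be anywhere from 1.5 to 6.5 mg.

The likeliest reason for the gap is efavirenz's poor water solubility. A macaque has little vaginal fluid, which may saturate even while drug is being absorbed, whereas a shaker test is usually designed to maintain sink conditions. A starting load above nominal could explain some of the rest. Detectable plasma drug confirms absorption in every animal, but doesn't establish the dose or whether it was adequate.

The brown staining is most likely menstrual blood and secretions, which is common on used rings. Compare the stained and unstained results, and if they differ, we should check the chromatograms for interference or degradation.

Please send three to six unused rings from the same batch, as these matter most for establishing the true starting content. Include the shaker rings if you kept them. They should contain about 31 mg, so they check both our extraction and your release figure. A placebo, ideally a worn one, and a little of your drug lot would let us check interference and spike recovery. Bag each ring separately, protected from light, without any solvent cleaning. Individual plasma results, storage history and records of menses or expulsions would help too.

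If the unused rings come back near 50 mg, you can accept the low release and try a small volume of simulated vaginal fluid as a more realistic test, keeping the shaker test for comparing batches. If they vary by as much as the apparent loss, rely on plasma, vaginal fluid and tissue concentrations instead. Hold off raising the load, since that adds little when solubility limits release, even if the shaker figure rises. One strength can't prove you've reached that ceiling. Overlapping curves for two loads in simulated fluid would suggest it, and the same milligram loss from worn rings at both loads would confirm it.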